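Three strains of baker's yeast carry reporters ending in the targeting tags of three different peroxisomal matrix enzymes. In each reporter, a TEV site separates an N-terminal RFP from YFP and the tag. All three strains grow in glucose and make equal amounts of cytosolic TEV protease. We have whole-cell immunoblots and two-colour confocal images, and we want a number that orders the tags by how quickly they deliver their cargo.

Consider the three possible histories of a reporter. If it is cut before import, its RFP stays cytosolic. If it is imported and never cut, its RFP is peroxisomal. If it is imported and then cut, its RFP is also peroxisomal.

The desired fraction f includes both of the last two histories, but the intact band includes only the second. The third is plausible because peroxisomes import folded complexes, probably including protease bound to reporter, although that entry remains an inference. Blots can consequently conceal tenfold differences, so we derive f from the images.

Let P and C be the background-subtracted mean RFP brightnesses in YFP-marked peroxisomes and in cytosol, both measurable and unsaturated. Let v be the peroxisomal share of cell volume. Amount is concentration times volume, so the two pools are proportional to Pv and C(1 − v). Writing B = P/C gives

f = Bv/(Bv + 1 − v).

With v ≈ 0.0085, a hypothetical B of 20 corresponds to only about 15% imported. Diffraction makes this approximate, but with shared v, higher f means faster import.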